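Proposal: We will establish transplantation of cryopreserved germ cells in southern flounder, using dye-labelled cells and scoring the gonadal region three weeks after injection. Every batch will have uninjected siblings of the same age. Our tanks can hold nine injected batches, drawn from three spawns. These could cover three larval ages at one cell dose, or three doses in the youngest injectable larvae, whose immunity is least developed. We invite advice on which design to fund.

Review: Heavy natural mortality is the usual objection to larval work, but your matched siblings will let you distinguish it from losses caused by injection.

My concern is that the second design settles the host's age by a single argument. Immature defences may help a graft survive, but the destination must also be able to receive it. Where that ability comes and goes during development, pushing towards the earliest age can miss it altogether.

If the flounder gonad is not yet receptive in your smallest larvae, all three doses could perform poorly. You might then report a low ceiling for the technique, or adopt a wastefully large dose, when a later injection would have done more.

The precedent is Senegalese sole, in which thawed cells should go in at the onset of metamorphosis, about ten days after hatching at 22 °C. Around a quarter of those larvae incorporate cells, against a tenth or less of earlier or later ones. The gonad probably has a short period of acceptance, but the mechanism is not established, and your species needs its own test.

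I recommend the first design, with the ages defined by morphology. From each spawn, inject one batch while it is still symmetrical, one as the eye begins to move and one after metamorphosis. Inspect daily so that you catch the transition, hold the dose constant, and carry the best stage forward into any later work on dose.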